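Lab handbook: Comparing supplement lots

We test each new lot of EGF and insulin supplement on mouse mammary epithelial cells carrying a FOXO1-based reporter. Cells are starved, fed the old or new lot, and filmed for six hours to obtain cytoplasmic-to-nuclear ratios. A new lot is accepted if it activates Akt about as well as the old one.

1. Establish when the signal depends on Akt by pretreating separate wells with vehicle, MK2206 or ipatasertib. Specificity takes about an hour in MCF10A cells, but that timing may not transfer to mouse cells.
2. Keep inhibitor wells that rise briefly and then stay low, because early export can occur without Akt.
3. Divide each drug's median change from baseline by the vehicle's. Open the scoring window once both fractions stay near zero, indicating Akt dependence.
4. Compare lots using baseline-subtracted medians within that window, since early peaks could flatter a weak lot.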